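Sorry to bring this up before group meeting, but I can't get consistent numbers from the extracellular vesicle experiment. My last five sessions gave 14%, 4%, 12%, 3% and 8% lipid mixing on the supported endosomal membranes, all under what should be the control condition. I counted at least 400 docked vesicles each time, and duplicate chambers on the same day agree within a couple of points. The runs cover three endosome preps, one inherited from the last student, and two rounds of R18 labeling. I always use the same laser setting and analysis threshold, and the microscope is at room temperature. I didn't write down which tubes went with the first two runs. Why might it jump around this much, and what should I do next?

My best bet is that the endosome preps differ, through age or freezing history. Counting error with 400 vesicles is only one or two percentage points, and your duplicates agree, so the variation is real and comes from something that changes between sessions. I would consider these causes, in order.

1. The endosome stocks may differ in quality. Even one freeze can give patchy membranes that dock vesicles but fuse poorly. The inherited prep has the least certain history, so ask how old it is and whether it was ever frozen. Check uniformity and photobleaching recovery, keep new preps at 4 °C, and use them within two weeks. Fusion declines modestly over that time, probably too little to explain your spread.

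2. The two R18 labelings may differ. Too little dye gives weak dequenching, while too much can inhibit fusion or leave aggregates that count as docked vesicles, and a fixed threshold won't compensate. Compare initial spot intensities and detergent dequenching, then standardize the dye-to-vesicle ratio and free dye removal.

3. The trigger may vary. If you acidify, measure the pH of the buffer leaving the chamber and keep the exchange speed constant. Log the stage temperature too, since rooms drift by several degrees.

First, match the last three runs to their tubes and look through all five sets of movies for patchiness or brightness differences. Then run all three preps against both labeled batches on one day with the same buffer, in duplicate if material allows. If an old batch is gone, compare the preps using one fresh labeling. Differences that follow the prep or the label identify the cause. If everything agrees, look at daily conditions such as pH, temperature and glass cleaning. If every combination is poor, make fresh endosomes and vesicles.

From now on, record tube identities, isolation dates and storage temperatures, and run a control from the same prep alongside every test condition. There's no need to apologize at group meeting. Show the five values separately, explain that duplicates agree while sessions differ, and present the comparison as your next step.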